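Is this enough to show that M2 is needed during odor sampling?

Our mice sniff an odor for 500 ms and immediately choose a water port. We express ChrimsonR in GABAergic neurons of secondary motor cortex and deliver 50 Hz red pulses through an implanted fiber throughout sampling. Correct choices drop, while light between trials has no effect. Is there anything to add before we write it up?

Your 50 Hz train ends just as choosing begins. Interneuron-driven suppression can persist well beyond channel and synaptic decay, so you may be disrupting the choice itself. Your intertrial control cannot exclude that.

Around 10 Hz (2 ms, 2 mW) can silence M2, although requirements are regional and the superior colliculus may take 20 Hz. Support for those numbers is slim, so compare 5–50 Hz with an optrode in awake mice. Then repeat the behavior at the lowest frequency that virtually eliminates spiking and releases it promptly when sampling ends.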